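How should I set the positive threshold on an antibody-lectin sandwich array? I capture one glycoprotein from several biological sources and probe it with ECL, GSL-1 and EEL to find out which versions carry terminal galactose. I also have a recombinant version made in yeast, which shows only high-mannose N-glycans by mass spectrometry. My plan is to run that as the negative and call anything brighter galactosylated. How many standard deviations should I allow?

**Best answer:** Allow three, but change the control. All three lectins can bind a yeast glycoprotein that shows only high-mannose glycans, and its ECL and GSL-1 signals can exceed those of a galactosylated form. Your threshold could end up above your real positives. Choose controls by measured binding, as follows.

1. Print an antibody against an unmodified peptide epitope, then oxidize and block its glycans. If the epitope tolerates it, boil samples for ten minutes in 0.5% SDS to release associated glycoproteins, then dilute into nonionic detergent.
2. Confirm equal capture with an antibody probe. Run dilutions and compare where signal rises with input, since rankings can shift and saturation can lower signal.
3. Make the negative from your test protein. Use β1-4-galactosidase for ECL, and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. PNGase F is an alternative for any of the lectins if the ligands are N-linked. Include a mock digest, verify removal independently and recheck capture.
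4. Set each lectin's cutoff at the mean plus three standard deviations of replicate digested wells, first investigating any control well above buffer-only spots. A positive must exceed the cutoff and lose signal on digestion.
5. Probe every sample with microvirin, which is selective for high-mannose glycans, or the broader ConA or GNL. Where these bind, treat ECL, GSL-1 and EEL signals as ambiguous.
6. Assign galactose only with support from galactosidase sensitivity or mass spectrometry. Loss after Endo H implicates high-mannose or hybrid glycans. Sugar competition shows that the binding site is involved without identifying the glycan.

These are standard precautions, not remedies validated for this effect. The evidence for strong binding is narrow, results are mixed between labs, and mannose cross-reactivity is an unproven explanation. Check your yeast protein against buffer-only spots, and use it as a negative only for lectins it fails to bind.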